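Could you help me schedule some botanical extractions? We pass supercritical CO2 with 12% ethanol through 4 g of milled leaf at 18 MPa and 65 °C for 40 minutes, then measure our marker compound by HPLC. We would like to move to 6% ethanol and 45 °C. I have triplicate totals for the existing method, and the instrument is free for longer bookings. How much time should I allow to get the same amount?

Each of your totals is the sum of everything the fluid carried out before you stopped collecting. Product usually emerges quickly and then tails off, so a total is one point on a curve. Changing the fluid can alter both how quickly that curve rises and where it levels off. Calculating a new time from a fixed extractable amount ignores the second effect and can promise far too much.

1. Run the old and new methods for at least 80 minutes, changing vials every 10. Calibrate the assay down to the concentrations in the last vials.
2. Plot cumulative marker per gram of leaf against the solvent-to-feed ratio, F = flow × time / leaf mass. Keep absolute units, because setting each endpoint to 100% conceals a difference in plateaus.
3. Fit Y = A × (1 − exp(−kF)) to each method separately, where A is the plateau and k the rate constant. Use a common A only if the curves converge.
4. Multiply the new-to-old yield ratio at 40 minutes by the new method's own 80-to-40-minute ratio. This is the step that decides your booking. If you start at half the yield and the curve has flattened, expect only about 55%. If the late vials remain rich, you may recover most of the gap.
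5. Vary ethanol and temperature together, with pressure as a third factor, in a Box-Behnken design with replicated center points. Cooling can help at one ethanol level and hurt at another.
6. Pick settings with a high plateau and end the run once it flattens.

Results differ between laboratories, and one plant can show either pattern under different conditions. Test any apparent low plateau by running your old method on the spent leaf. A new burst of marker means the leaf was not exhausted.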